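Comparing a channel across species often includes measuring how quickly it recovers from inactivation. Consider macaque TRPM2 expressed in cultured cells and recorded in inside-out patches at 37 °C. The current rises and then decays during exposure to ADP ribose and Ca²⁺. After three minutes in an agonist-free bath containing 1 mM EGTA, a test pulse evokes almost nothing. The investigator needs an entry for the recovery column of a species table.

Lower the wash's free Ca²⁺ to low picomolar levels before entering "irreversible." Use 10 mM CDTA at pH 7.1, omitting Mg²⁺, which competes for the chelator, and ADP ribose, which stabilizes the Ca²⁺-bound inactivated state. EGTA leaves about 1 nM Ca²⁺. Inactivated human TRPM2 appears to bind Ca²⁺ tightly enough to stay trapped at that level, yet recovers partly in CDTA. The macaque channel may differ, so give one patch equally long EGTA and CDTA washes, each followed by a brief agonist pulse. Recovery only after CDTA supports trapping.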